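I could easily have mistaken missing Congo red for dye bound to bacterial polysaccharide. According to today's reading, gentamicin in the culture can precipitate that dye, which then spins down with the cells. Measuring uptake by what remains credits the intended binder with every other loss.

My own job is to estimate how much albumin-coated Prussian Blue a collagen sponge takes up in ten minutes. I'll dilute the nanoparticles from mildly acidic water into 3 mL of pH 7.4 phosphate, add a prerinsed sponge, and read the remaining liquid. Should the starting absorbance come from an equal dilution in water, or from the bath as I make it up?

This is uptake by subtraction again, so any other fading will pass for binding. My sponge is the polysaccharide, and my buffer is the gentamicin, though nothing need precipitate. At pH 7.4, the particles' band reversibly blue-shifts and drops about 20% within seconds, with no decomposition. Against water, a sponge that bound nothing would seem to capture a fifth of the dose.

The antibiotic can be left out, but I need my buffer, so I'll use the bath. I'll blank with buffer and take 100% near 685 nm within a minute of mixing, before adding the sponge. The final reading will use that wavelength too, once I've confirmed that the pH hasn't moved.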